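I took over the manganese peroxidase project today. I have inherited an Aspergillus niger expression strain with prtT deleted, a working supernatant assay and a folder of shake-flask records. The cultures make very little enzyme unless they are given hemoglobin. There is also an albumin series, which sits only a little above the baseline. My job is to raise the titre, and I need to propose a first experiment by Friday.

My first thought is that the fungus lacks heme. But hemoglobin is nearly all protein by mass, and only albumin argues against a protein effect. That is weak evidence, because albumin can give a sliver of the gain where soy or milk gives all of it. Deleting prtT doesn't remove that possibility.

So I need soy protein around 5 g/L and skim milk around 7.5 g/L, both from autoclaved stocks, beside filtered hemoglobin at equal protein doses. I'll add plain flasks and fresh hemin, alone and over protein. Everything gets 5 g/L casamino acids so that I'm less likely to be measuring feeding.

I'll sample on each of four days, since the baseline may peak early. After subtracting blanks, I want (test − plain)/(hemoglobin − plain) for each day. Anything around one or higher tells me the host's own heme suffices for that titre. Then I'd keep supplementing and work on proteases and secretion.

Hemin may be useless here, but experience elsewhere is mixed, so I must check. Heme supply moves up my priorities only if those flasks respond.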